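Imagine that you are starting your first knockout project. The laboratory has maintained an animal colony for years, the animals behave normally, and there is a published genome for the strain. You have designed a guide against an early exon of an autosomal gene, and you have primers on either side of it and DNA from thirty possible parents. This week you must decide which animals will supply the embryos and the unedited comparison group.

Most people would sequence the target, discard the failed reactions, and breed whichever animals match the reference. But ask yourself how many chromosomes you have just read. If an old deletion has removed a primer site, a heterozygote gives a flawless trace from one chromosome, and a homozygote gives one of the failures you discarded. Watching behavior will not expose recessive carriers either.

White-eyed crickets, for instance, can carry a period deletion that removes exon 2 and mimics a knockout. Such an allele puts mutants among your controls, offers your guide nothing to cut, and makes an edit opposite it look homozygous. We do not know how widespread that allele is, so each colony needs its own check.

First, keep candidates of both sexes unmated. Amplify the target, a neighboring exon, and an unlinked control. Repeated target failure with a working control suggests a homozygous deletion.

Second, map any gap with amplicons along the gene, and sequence cDNA between the flanking exons. House affected animals separately as references.

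Third, estimate what is hidden. Under random mating, homozygotes occur at q² and carriers at 2q(1−q). If q is 0.1, nearly a fifth of your animals are carriers, yet a sample of thirty will usually contain no homozygote.

That is why the fourth step matters most: demonstrate two copies in every founder, even if every reaction worked. Use quantitative or digital PCR against a single-copy autosomal reference, validated on known genotypes. Intact animals give about 1 and carriers about 0.5. Alternatively, amplify across a mapped deletion junction, or cross to a deletion homozygote and genotype n offspring, which misses a carrier with probability 0.5ⁿ.

Finally, breed cleared animals in single pairs, checking offspring copy number and phenotype before merging families. After editing, call an animal homozygous only when it has two copies and both parents carried the edit.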